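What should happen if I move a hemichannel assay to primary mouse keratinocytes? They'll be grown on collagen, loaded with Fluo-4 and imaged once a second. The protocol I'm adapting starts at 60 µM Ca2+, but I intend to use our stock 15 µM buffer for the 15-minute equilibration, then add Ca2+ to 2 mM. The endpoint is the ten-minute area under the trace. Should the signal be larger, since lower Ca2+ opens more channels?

Your prediction follows the channel, but your measurement follows the whole cell. Wherever cells enlarge a small input before it is recorded, conditions that strengthen the input may impair the enlargement, and the total can fall.

In Cx26-expressing keratinocytes, add-back gives a quick spike, probably direct influx, and then a slow wave that provides most of the area. Starting at 20 µM instead of 60 µM can abolish the wave, perhaps by draining internal stores. The evidence comes from one line, so for your cells this is only a suspicion. If they behave similarly, your area will be smaller, and you could underrate their hemichannel activity.

Settle it by equilibrating separate cultures at 15, 60 and 100 µM, each with and without 100 µM flufenamic acid. Record the full ten minutes and look for a second peak around 2–3 minutes. If there is one, pick a starting concentration that preserves it and best separates blocked from unblocked cultures, however many more channels a lower one might open.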